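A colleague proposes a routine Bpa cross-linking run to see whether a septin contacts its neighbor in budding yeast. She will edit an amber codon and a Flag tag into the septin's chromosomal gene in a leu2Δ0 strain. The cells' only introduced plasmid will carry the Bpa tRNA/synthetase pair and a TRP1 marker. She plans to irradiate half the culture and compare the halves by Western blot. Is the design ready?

Go ahead as planned. The vector problem to remember in this kind of work arises when the amber gene sits on multicopy pESC-LEU, where, going by bench experience alone, a leucine tRNA gene beside LEU2 greatly reduces Bpa incorporation. Her amber gene is chromosomal, and her single plasmid is selected through TRP1. There is no LEU2 vector to supply extra leucine tRNA, and none whose marker expression or copy number could matter. She should grow the edited strain with Bpa, irradiate half at 365 nm and look for the UV-dependent band.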